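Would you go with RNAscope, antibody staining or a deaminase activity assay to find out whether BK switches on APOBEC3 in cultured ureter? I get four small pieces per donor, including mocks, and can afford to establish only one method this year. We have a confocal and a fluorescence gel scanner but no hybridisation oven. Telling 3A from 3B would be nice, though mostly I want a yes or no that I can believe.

I'd choose antibody staining, on tissue fixed around day 21. APOBEC3 appears late and focally, mostly in virus-negative neighbours of infected cells being extruded, which your confocal can resolve. Earlier tissue can be well infected yet almost negative.

1. Use two infected and two mock pieces per donor, aiming for at least three donors. Harvest together, fix in formalin for 24 hours and paraffin embed.
2. Try the rabbit monoclonal 5210-87-13, which recognises 3A, 3B and 3G. Optimise dilution and heat retrieval on APOBEC3B-positive and knockout or knockdown cell pellets first, as these controls make the answer believable.
3. Co-stain with mouse anti-SV40 large T (PAb416), which detects BK. Put APOBEC3 in far red to reduce autofluorescence, and use freshly cut sections from several levels.
4. Measure nuclear and cytoplasmic intensity blind, with fixed settings, scoring infected, neighbouring and distant cells separately, and summarise by donor.

A reproducible rise over mock in or around infected foci is a yes, and a 3A-specific antibody would help identify the enzyme. A negative with late-stage foci and working controls means no detectable protein induction. Timing is approximate, so if H&E shows no extrusion, fix later for the next donor, provided mocks stay healthy.

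RNAscope is better if separating 3A from 3B becomes essential or the antibody fails validation, but it costs more, needs controlled humid incubation at 40 °C and requires checking probe cross-reactivity. Your spare blocks could go to a core for that later.

The deaminase assay suits your scanner, but consumes whole pieces and dilutes responding foci with the remaining tissue, so I'd reserve it for well-infected monolayers.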